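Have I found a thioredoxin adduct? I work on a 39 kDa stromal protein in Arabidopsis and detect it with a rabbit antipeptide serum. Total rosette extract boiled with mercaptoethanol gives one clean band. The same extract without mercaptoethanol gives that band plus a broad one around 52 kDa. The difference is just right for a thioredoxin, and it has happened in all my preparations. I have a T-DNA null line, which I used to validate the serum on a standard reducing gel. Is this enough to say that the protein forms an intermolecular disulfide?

Run your null line beside the wild type without mercaptoethanol. If the 52 kDa band persists in the null, it is off-target.

The first suspect is the Rubisco large subunit (RbcL), which is extremely abundant at 50–55 kDa and can produce more nonspecific signal in unreduced samples. Validation on a reducing gel does not cover that condition. The mass is little help either, since almost any 35–45 kDa protein plus a thioredoxin lands near RbcL.

Stain that membrane for total protein and overlay the antibody image to see whether the broad band follows the outline of RbcL. Check also whether your monomer weakens when the band appears, as it generally should if some has entered a complex.

This behavior has not been widely tested across antibodies, so your null is the best guide. If the band vanishes there despite similar RbcL loading, pursue it, using acid extraction and alkylation for any claim about living leaves. Meanwhile, describe it as possible nonspecific detection of RbcL. Your protein could still contain disulfides either way.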